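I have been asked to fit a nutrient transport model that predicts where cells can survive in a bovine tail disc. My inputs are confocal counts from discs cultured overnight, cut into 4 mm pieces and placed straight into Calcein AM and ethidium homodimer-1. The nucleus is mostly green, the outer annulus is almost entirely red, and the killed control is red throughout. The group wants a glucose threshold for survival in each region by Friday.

These counts arise only where dye reaches cells. In dense outer annulus, even cut small, calcein can miss living cells while ethidium still labels dead ones, so tissue about 90% alive can read a few percent. My thresholds would inherit that error, and the killed control cannot warn me, since it looks red either way. Before fitting, I will request new pieces treated with Collagenase P (1 mg/mL, 1 hour, 37°C) before staining. I also need freshly dissected controls reading above roughly 85% in every region.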